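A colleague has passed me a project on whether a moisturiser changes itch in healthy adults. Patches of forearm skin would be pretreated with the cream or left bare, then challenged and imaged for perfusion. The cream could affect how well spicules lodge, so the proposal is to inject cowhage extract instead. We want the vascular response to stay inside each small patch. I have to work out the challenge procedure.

A perfusion image combines dilation at the stimulus site with any axon-reflex flare carried outward by mechano-insensitive C-fibres. Cowhage spicules give only the local part, about 1 cm². Injected extract flares over nearly an order of magnitude more skin, or about 10 cm², which would overrun a small patch. If it draws in those fibres, as I think it does, we would also be testing the cream against a different mix of nerves.

I can still bypass the surface by injecting β-alanine or BAM8-22. In untreated forearms, each makes most people itch without widespread flare, often with slight pain. I anticipate the same under the cream, but will image a few volunteers to find out.

I will try 50 µL of 0.04 mg/mL BAM8-22 in treated and bare patches, alongside vehicle for the needle response and histamine for flare detection. Scans at baseline, 1.5 and 3.5 minutes will accompany separate itch and pain ratings.

I am dropping the extract, and will adopt BAM8-22 if the pilot responses stay within their patches.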